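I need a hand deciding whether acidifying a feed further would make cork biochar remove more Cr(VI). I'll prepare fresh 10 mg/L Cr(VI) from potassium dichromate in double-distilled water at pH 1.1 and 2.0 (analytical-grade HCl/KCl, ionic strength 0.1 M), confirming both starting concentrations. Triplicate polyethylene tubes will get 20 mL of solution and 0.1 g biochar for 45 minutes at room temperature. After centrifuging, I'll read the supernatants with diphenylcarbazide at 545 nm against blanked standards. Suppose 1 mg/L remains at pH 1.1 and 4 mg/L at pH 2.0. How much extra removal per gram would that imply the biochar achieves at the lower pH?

We can begin with the mass balance. Each tube starts with 20 mL at 10 mg/L, or 0.20 mg of Cr(VI). At pH 1.1 we lose 0.18 mg, and at pH 2.0 we lose 0.12 mg.

Before crediting the char, we should ask whether the stronger acid could destroy Cr(VI) on its own. To explain the gap, it would have to remove an extra 3 mg/L in 45 minutes, and that requires a reductant. Chloride can do it in concentrated HCl, but at pH 1.1 the Cr(VI) couple is at roughly 1.2 V, below the roughly 1.4 V for oxidising 0.1 M chloride. Double-distilled water, analytical-grade reagents and polyethylene offer very little else to react with at room temperature over that time. We can expect negligible loss without char, and confirming both starting concentrations covers losses during preparation.

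Next we ask where the chromium goes. More acid protonates the char surface, helping it bind hydrogen chromate, and also helps the char reduce Cr(VI) to Cr(III). Diphenylcarbazide sees only Cr(VI), so both routes register as removal. Reduction could be a substantial share, with some Cr(III) staying dissolved. That would matter for a total chromium limit, which needs its own measurement, but either route is Cr(VI) removal caused by the biochar.

Dividing by 0.1 g, we get 1.8 mg/g at pH 1.1 and 1.2 mg/g at pH 2.0. The lower pH therefore gives an extra 0.6 mg of Cr(VI) removed per gram, a 50% improvement, taking removal from 60% to 90%. At this dose and contact time, those results would support acidifying the feed further.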